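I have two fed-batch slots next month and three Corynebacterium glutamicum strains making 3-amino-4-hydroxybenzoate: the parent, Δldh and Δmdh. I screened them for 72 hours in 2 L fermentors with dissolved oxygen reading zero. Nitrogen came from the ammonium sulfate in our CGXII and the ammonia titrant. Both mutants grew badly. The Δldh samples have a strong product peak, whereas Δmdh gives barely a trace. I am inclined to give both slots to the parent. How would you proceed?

I would reserve a slot for Δldh and first try restoring its growth with urea. A strain making little acid receives little ammonia, so your vessels were fed differently. Urea also releases CO2, which might help regenerate NAD+ through succinate. Leftover ammonium therefore does not rule out a benefit.

Divide each 72-hour titre by dry biomass to make your shortlist, keeping absolute titre in view. Set Δmdh aside, since it hardly produces.

Next, grow the parent and Δldh in replicate with and without 5 g/L filter-sterilised urea, on top of the ammonium sulfate. If you can manage just one mutant batch, give it urea. Use identical stirring, airflow and volume, and connect acid for any early pH rise. Log ammonia use, ammonium, amino acids and organic acids, especially succinate and acetate.

If growth and glucose uptake approach the parent's and production holds up, run both in fed-batch with urea. Judge them on titre, yield and volumetric productivity, expecting any per-biomass lead to shrink. Support for this rescue is thin and its mechanism is unproven, so let those preliminary batches decide.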